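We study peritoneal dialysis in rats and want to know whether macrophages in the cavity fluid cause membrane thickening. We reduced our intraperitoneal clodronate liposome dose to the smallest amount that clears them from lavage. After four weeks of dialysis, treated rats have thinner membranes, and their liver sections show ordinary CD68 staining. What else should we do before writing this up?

First find out which other macrophages you removed. In mice, liposomes travel through lymph to blood, and even 0.0625 mg eliminates most Kupffer cells within a day. Monocytes then refill the liver, so ordinary staining at four weeks could conceal extensive replacement. That mouse dose and timing need not hold in rats, so check directly.

1. Collect lavage, liver and omentum from treated and control rats at 24 hours, when dialysis starts and when it ends. Prioritize the early liver count.
2. Identify Kupffer cells with validated rat markers, independently of TIM4. If you can validate TIM4 staining, report its positive fraction too. Restored numbers with a smaller fraction suggest replacement, although newcomers can eventually acquire it.
3. Examine omental macrophages by subset, since their loss could plausibly affect fibrosis. Verify that the mouse CD102 division applies.
4. Return purified, traceable cavity macrophages to depleted rats, check where they settle, and ask whether thickening returns.

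Without that independent test, report protection following macrophage depletion that may involve several organs.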